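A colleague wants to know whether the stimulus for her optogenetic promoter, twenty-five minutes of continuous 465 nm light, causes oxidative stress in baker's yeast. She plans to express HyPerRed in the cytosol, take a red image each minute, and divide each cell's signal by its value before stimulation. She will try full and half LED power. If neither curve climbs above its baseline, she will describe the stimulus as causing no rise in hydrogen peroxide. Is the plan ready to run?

Most people would start just as she does, by normalizing to baseline and watching for an increase. Under this stimulus, that can give false reassurance. In baker's yeast kept in continuous blue light, HyPerRed fluorescence stays put for a couple of minutes and then runs steadily downhill while peroxide is rising. The likely reason is that bleaching more than offsets the brightening, although acidification or reversible photoswitching may play a part.

Her criterion could thus be met by cells that are accumulating peroxide throughout. Nor would the two curves reveal whether half power is gentler, since turning down the LED also changes the fading.

The plan needs a reference that fades without sensing peroxide, and the C199S variant provides one. I recommend these revisions.

1. Express C199S in separate cells of the same background.
2. Give those cells the entire twenty-five-minute protocol at both full and half power, with the same red exposures at the same times. This is the most important addition, because peroxide shows up as the gap between the two probes' declines.
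3. Keep the planned division by each cell's pre-stimulus value, and apply it to both strains.
4. For each minute and power, take the mean of the normalized C199S cells.
5. Divide every normalized HyPerRed value by the corresponding mean, and plot the result over time.
6. Replace the original criterion. A corrected ratio above 1 indicates increased peroxide, even if the cell is dimmer than when it began.

This yields relative changes, provided that light takes the same fraction from each probe. The pace of fading may differ on her microscope, and the C199S runs will reveal it. Only if they drift far less than her expected signal for the whole recording would her original analysis suffice.

She should add the reference strain before the first session and judge her stimulus by the corrected curves.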